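On glucose plates, where its gene is repressed, a potent enzyme can still stop yeast growing. Fully induced, even its disabled mutant does so, making catalysis seem irrelevant. Probably the promoter leaks and the mutant keeps a trace of activity.

Similarly, a plant receptor rebuilt to recognise a synthetic chemical still responds to its original hormone at high doses, probably because some affinity survives. In each case, potency or abundance exposes an incomplete shutdown.

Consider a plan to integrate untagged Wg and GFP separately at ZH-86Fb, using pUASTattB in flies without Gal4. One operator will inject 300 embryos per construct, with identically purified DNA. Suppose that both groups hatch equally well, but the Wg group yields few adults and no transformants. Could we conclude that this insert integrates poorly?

That inference treats an uninduced construct as inert, when even slight output of a powerful product can have consequences. The basal hsp70 promoter corresponds to the repressed yeast promoter or the rebuilt receptor, and Wg's potency supplies the magnification. Animals carrying the DNA may die before breeding, so counting transformants would understate integration. Equal hatching argues against injection damage, while later deaths suggest toxicity.

Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill in this vector with no driver, although promoter leak is only the probable explanation. Some laboratories obtain working Wg lines, so each construct needs checking. Where toxicity appears, thousands more embryos, diluted DNA or rearing at 18°C may still give nothing. Specify a backbone with flanking gypsy insulators, preferably before the first injection, and use it for GFP too, because insulation can alter induced expression. Compare larvae, pupae, fertile adults and founders, then confirm that recovered lines respond to Gal4.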